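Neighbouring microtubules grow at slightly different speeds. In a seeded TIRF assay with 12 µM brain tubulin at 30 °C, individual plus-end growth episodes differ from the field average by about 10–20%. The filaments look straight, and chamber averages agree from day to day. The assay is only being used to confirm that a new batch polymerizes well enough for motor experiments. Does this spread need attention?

No, a spread of 10–20% between growth episodes is normal. Microtubule growth fluctuates even under identical conditions, and short episodes add measurement error. With straight filaments and chamber averages that agree from day to day, the batch has passed this check.

Record the mean and standard deviation for 20–30 plus ends, along with the buffer, concentration and temperature, as a reference for the next batch. Then make your usual taxol- or GMPCPP-stabilized microtubules and go ahead with the motor experiments.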